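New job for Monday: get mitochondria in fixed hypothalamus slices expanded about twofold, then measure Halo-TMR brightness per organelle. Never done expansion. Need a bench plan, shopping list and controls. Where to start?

Start with a practice run on spare slices, using a high-acrylamide, low-acrylate gel. It expands PFA-fixed brain roughly twofold in water without SDS or protease, which can release labeled protein. Allow two to three days. First confirm that TMR was applied before fixation, since fixed HaloTag labels less reliably.

Order acryloyl-X SE, anhydrous DMSO, sodium acrylate, acrylamide and bisacrylamide solutions, APS, TEMED, 4-hydroxy-TEMPO, PBS, DAPI, poly-L-lysine, coverslips and glass-bottom dishes, plus SDS, Tris and NaCl as a fallback. Acrylamide is neurotoxic, so wear gloves, and reject acrylate that dissolves strongly yellow.

1. On Monday, take confocal stacks of 50 µm slices near a landmark such as the third ventricle.
2. On Tuesday, anchor for one hour at room temperature in 0.033 mg/mL acryloyl-X in PBS, in the dark. Prepare 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/mL bisacrylamide in PBS. On ice, add 20 µg/mL 4-hydroxy-TEMPO, 2 mg/mL TEMED and, last, 2 mg/mL APS.
3. Shake slices in this for 30 minutes on ice, enclose between glass with coverslip spacers, and polymerize for one hour at 37°C in a humid box. Trim asymmetrically to track orientation.
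4. Stain with DAPI, then wash three times for one hour in pure water. Mount on coated glass and reimage with a water objective. Results without softening vary between labs and recipes, so check one slice for cracks and distorted mitochondria before expanding the rest.
5. Measure expansion from matched landmarks, segment in 3D and sum background-subtracted intensity per organelle. Report volume too, since larger or fused mitochondria hold more dye.

If tissue cracks, soften the next gels in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 9, starting with two hours at 70°C and extending if needed. Wash thoroughly in PBS, warm at first to clear the SDS, and remeasure expansion. Proteinase K at 8 U/mL overnight softens more thoroughly but can lose more label.

For controls, include Halo-negative tissue given TMR for nonspecific binding, undyed tissue for autofluorescence, and matched before and after volumes for retention. Ideally, segment on a far-red TOMM20 immunostain so dim mitochondria still count. Process groups together with identical imaging settings.

If mitochondria remain crowded, soften and use diluted PBS to expand further, at the cost of dimmer images.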